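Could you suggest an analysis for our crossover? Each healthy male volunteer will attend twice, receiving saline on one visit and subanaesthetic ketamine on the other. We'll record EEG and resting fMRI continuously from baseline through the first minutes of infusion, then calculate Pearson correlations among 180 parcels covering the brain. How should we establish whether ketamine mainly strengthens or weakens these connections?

Expect mostly increases with tissue or physiological regression and mostly decreases after independent component analysis (ICA) denoising. Saline visits cannot control for noise that ketamine itself introduces.

Fit your contrast three ways: conventionally, with ICA noise regressors added, and with equally many phase-randomised copies instead, each correlating below 0.1 with its original. Hold motion terms and filtering constant, and compare the balance of significant increases and decreases.

If the models agree, report that direction. Otherwise, since ICA may also remove neural signal, present them together and call the direction dependent on cleaning.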